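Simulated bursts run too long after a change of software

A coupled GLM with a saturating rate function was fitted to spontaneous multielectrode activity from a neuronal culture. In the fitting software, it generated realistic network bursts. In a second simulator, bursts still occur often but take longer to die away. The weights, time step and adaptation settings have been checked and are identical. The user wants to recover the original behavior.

Check whether negative-binomial sampling was replaced by Poisson. The former produces more runs of empty bins at high rates, which apparently break self-sustaining activity. Without them, bursts can persist despite adaptation.

If so, restore the fitted shape r: multiply each mean count by an independent Gamma(shape r, scale 1/r) draw, per electrode and bin, before Poisson sampling. Avoid refitting under Poisson, which tends to make bursts scarce. Evidence is thin, so confirm by comparing free runs under each sampler. Look elsewhere if mean counts during bursts stay far below r.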